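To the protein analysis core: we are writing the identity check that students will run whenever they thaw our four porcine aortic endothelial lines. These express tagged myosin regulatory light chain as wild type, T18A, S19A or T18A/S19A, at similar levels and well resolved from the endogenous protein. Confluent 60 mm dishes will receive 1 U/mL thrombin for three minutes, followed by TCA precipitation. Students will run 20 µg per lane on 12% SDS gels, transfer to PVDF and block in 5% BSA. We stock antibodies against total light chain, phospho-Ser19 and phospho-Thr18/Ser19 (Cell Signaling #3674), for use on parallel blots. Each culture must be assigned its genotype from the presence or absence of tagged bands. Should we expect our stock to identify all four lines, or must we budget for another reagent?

I need four distinct patterns of tagged bands. Total light chain should appear in every line, so it confirms expression without identifying anything. Wild type should react with both phospho antibodies. T18A should react only with phospho-Ser19, provided the neighbouring alanine spares the epitope. The double mutant should react with neither. S19A also lacks Ser19, so I expect it to look like the double mutant unless something detects phospho-Thr18 alone.

Could the stimulation change that? With too little or too brief an exposure, wild type might lack diphosphorylation and resemble T18A, while a long exposure lets the response decay. Three minutes at 1 U/mL should fall within the strong early response, and TCA should preserve it. No adjustment restores the missing serine, though. Endogenous bands won't confuse me because they are resolved, and they provide a useful internal control.

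Could #3674 recognise S19A anyway? An antibody against a doubly phosphorylated peptide can bind one singly phosphorylated form, and recognition of phospho-Thr18 would give me the fourth pattern. But its intended target carries both phosphates, and nothing here establishes that cross-reaction. Heavier loading or longer exposure might reveal weak binding, at the risk of raising background in the double mutant. That possibility deserves one blot, but I can't base a student protocol on it untested.

A phospho-Thr18 antibody addresses the missing distinction directly. The remaining risk is that S19A is only weakly phosphorylated at Thr18, since Ser19 is normally the preferred site.

I am fairly confident that the stock will identify wild type and T18A, but I would not count on it separating S19A from T18A/S19A. I would budget for an antibody that recognises phospho-Thr18 independently of Ser19. Before ordering, I would run the four known lines with the stock, cancelling the purchase only if #3674 clearly separates that pair, and I would validate any new antibody on those same lysates.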